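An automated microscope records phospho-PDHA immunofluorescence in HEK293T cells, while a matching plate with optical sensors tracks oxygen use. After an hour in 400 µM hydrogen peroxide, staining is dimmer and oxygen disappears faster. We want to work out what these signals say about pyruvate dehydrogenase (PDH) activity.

A working complex needs both dephosphorylated PDHA and functional DLAT, its E2 subunit. Roughly, then:

Activity ∝ dephosphorylated fraction × functional DLAT fraction.

Staining reflects only the first factor. Peroxide shrinks the second by reversibly oxidizing three DLAT cysteines, most likely enough to lower the product. Oxygen use sums several fuels, so glutamine can raise it meanwhile.

Therefore, measure the product itself. Isolate mitochondria with phosphatase inhibitors, omit reductants, and compare PDH activity per milligram of protein against untreated cells. Findings differ between laboratories, so let this assay check the predicted fall.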